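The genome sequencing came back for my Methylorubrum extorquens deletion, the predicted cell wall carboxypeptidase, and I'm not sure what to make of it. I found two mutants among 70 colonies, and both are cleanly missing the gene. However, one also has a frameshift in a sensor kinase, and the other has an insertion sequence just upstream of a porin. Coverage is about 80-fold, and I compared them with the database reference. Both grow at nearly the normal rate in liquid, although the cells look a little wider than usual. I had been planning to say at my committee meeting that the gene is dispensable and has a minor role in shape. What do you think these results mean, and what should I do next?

I wouldn't call it dispensable yet. Recovering only two deletions, each with another mutation plausibly affecting the envelope, suggests that the gene is important or essential and that you selected suppressors. However, biased recombination can also give 2 in 70, and laboratory stocks often differ from the reference.

First, check both sites by PCR and sequencing in your actual parent and any saved merodiploids, and ideally sequence the parent's genome. As each change occurs in only one mutant, neither is likely to be fixed in the parent, but the stock could be mixed.

The decisive experiment is to repeat the deletion with an inducible copy present, alongside an empty vector control, screening about 100 excisants each. Then withdraw inducer and follow growth and shape. Arrest, swelling or lysis would show that your mutants were masking a serious defect. Healthy cells would favor dispensability, provided the protein really disappears. You can also restore the wild type kinase or porin locus in each mutant, which should hurt if the change is a suppressor. Measure widths in a few hundred cells, including complemented strains.

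For the committee, I would say: "I recovered two deletions at low frequency. Both look slightly wider and carry different secondary mutations, and I am testing whether these are suppressors." If they are, they give you good leads on the enzyme's function.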